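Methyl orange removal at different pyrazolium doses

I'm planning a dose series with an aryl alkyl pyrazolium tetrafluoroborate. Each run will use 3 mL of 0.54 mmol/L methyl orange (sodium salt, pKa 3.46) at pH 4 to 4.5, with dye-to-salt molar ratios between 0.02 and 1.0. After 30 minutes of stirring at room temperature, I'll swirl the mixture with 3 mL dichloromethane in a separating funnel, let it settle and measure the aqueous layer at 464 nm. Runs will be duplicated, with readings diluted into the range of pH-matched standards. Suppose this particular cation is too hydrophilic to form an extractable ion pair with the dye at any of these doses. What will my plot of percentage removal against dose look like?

Let's imagine that our plot showed convincing removal despite good standards and duplicates, and work out how colour could vanish without ion-pair extraction.

One route is protonated dye entering the dichloromethane. At pH 4 to 4.5, roughly 8–22% is protonated, but that form is a sulfonate zwitterion with little affinity for this solvent. Any small loss should be similar at every dose, and a salt-free run would reveal it.

Our standards would also miss a pH drift caused by the salt, which reaches 27 mmol/L at the 0.02 ratio and could release some acid through tetrafluoroborate hydrolysis. However, hydrolysis is slow at room temperature, we dilute to a matched pH, and 464 nm lies near the crossing point of the two dye spectra. That should barely move the reading.

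Finally, the dye could precipitate with the cation, which our absorbance would count as removal. A cation this hydrophilic is unlikely to do that to half-millimolar dye.

So we should see an essentially flat line near zero removal from ratio 0.02 to 1.0, perhaps offset by a few percent. The water stays orange and the dichloromethane remains almost colourless, even with fiftyfold excess salt.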